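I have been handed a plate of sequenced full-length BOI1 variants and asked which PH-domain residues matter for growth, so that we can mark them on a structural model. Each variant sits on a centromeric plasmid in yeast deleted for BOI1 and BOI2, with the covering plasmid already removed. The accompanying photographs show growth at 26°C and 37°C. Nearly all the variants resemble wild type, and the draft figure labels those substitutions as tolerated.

I cannot call those substitutions tolerated yet. Full-length Boi1 mutants can look healthy at both photographed temperatures while failing at 35°C. One possible explanation is that cells at 37°C make more PI(4,5)P2, which helps a damaged PH domain function. The figure could therefore dismiss exactly the residues we want, and testing at 39°C would not settle the matter.

I will spot serial dilutions of every variant and the parent at 26°C, 33°C, 35°C and 37°C, measure the shelves, and score on day two. A variant that grows at 26°C and fails at 35°C counts as defective even if it recovers above that. I will confirm each through wild-type rescue and by rebuilding the single substitution.

Everything stays full length and on the centromeric vector. Such alleles have not been recovered by integration, and the isolated domain can give a different temperature profile. Because the recovery is known from only one strain background, our own plates must decide. Then I can color the model, stating the temperature at which each substitution fails.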